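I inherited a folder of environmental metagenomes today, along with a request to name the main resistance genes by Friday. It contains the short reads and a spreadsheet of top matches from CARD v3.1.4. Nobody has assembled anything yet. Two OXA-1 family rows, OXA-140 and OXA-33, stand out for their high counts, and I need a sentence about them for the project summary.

Most people would first copy both names, or simply write OXA-1. I can't justify either choice, because this release lists cut-down copies of OXA-4 under those two labels.

I'll align both references against the family, check their lengths, and merge them into the full-length allele they match exactly, noting any other that fits. Then I'll assemble each sample and see whether the entire gene singles out that allele. Until it does, my sentence will read, "The partial entries OXA-33 and OXA-140 indicate an OXA-1 family gene, probably OXA-4."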